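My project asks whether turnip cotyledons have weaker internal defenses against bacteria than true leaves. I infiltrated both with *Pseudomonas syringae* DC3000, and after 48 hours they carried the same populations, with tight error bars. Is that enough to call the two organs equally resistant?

No, it shows only that this strain grows equally. DC3000 can hide resistance differences, probably because its coronatine suppresses salicylic acid defenses. Young Arabidopsis leaves can match mature ones for wild-type growth yet allow more growth of a coronatine-deficient mutant.

Infiltrate such a mutant and its parent side by side, verify matching starting counts, and test the organ × strain interaction on 48-hour log counts. Higher cotyledon counts with only the mutant indicate hidden resistance in true leaves. Reports are mixed even for Arabidopsis, so check turnip this way before claiming either outcome.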